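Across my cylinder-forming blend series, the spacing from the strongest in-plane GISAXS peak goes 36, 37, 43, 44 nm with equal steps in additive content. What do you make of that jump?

My first bet is that the cylinders switch from upright or randomly oriented to lying down. The ratio 43/37 is 1.16, almost exactly the factor of 2/√3, or 1.155, between the row spacing and the centre-to-centre distance in a hexagonal lattice.

For upright or randomly oriented cylinders, 2π/q from the first in-plane peak gives the row spacing. For lying cylinders with close-packed planes parallel to the substrate, the lateral position of the strongest peak usually gives the centre-to-centre distance. Converting your first two values makes the series about 41.6, 42.7, 43 and 44 nm, which is smooth, modest swelling. An additive could cause that switch by changing the surface preference or the ratio of film thickness to period. In PS-b-PMMA with a lot of very short homopolymer, around 1k, cylinders can lie flat even on a brush that is neutral for the neat diblock, probably because the short chains gather at the substrate.

You can check with the detector images you already have. Upright cylinders give vertical rods at lateral positions in the ratio 1, √3 and 2, and random ones give a ring. Several layers of lying cylinders give spots at distinct heights, while a monolayer gives rods at 1, 2 and 3. AFM should show dots or a mixed pattern on the second sample and lines on the third, although it only sees the top.

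If both have the same orientation, consider a real structural change. A transition towards lamellae or spheres is plausible, depending on which block the additive swells. Upright lamellae also give lines and integer peak ratios, so a cross-sectional SEM is the best way to distinguish them from lying cylinders. The other possibility is that the additive starts collecting in the domain centres, which swells the lattice more strongly, though I would expect a change of slope from that rather than a single step.

Before making more blends, compare the film thicknesses and confirm that all cuts used the same exit angle, with incidence above the film's critical angle. Then repeat the middle pair with one intermediate composition, at matched thickness in a single anneal. Coexisting peaks near 37 and 43 nm, together with mixed dots and lines, would support reorientation. If it holds, report centre-to-centre distances throughout.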